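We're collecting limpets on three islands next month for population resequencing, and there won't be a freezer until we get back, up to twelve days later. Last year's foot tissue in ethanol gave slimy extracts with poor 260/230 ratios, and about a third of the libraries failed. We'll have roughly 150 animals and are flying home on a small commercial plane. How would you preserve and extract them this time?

I'd preserve much smaller, cleaner pieces and extract with CTAB, because the slime and poor ratios point to mucus polysaccharides carrying through.

Dissect animals fresh, blot off mucus, and cut away the sole and pigmented skin. Put two or three rice-grain pieces of inner foot or shell muscle in at least ten volumes of preservative, avoiding gut. For flying, I'd use nonflammable DESS (20% DMSO, 0.25 M EDTA, saturated salt, pH 8), kept shaded in screw-cap tubes. Duplicate in 95% ethanol, changed after a day, if the airline agrees, as it is restricted cargo. RNAlater is a costlier alternative to DESS.

At home, rinse about 20 mg and digest in 2% CTAB with 1.4 M NaCl and proteinase K at 56 to 60°C until dissolved. Treat with RNase, extract twice with chloroform and isoamyl alcohol, precipitate with isopropanol, and wash twice in 70% ethanol. The E.Z.N.A. Mollusc DNA kit is a convenient version of this chemistry. Quantify by Qubit and aim for 260/230 above about 1.8. If an extract stays slimy, repeat the CTAB and chloroform step, then clean with beads.

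Before leaving, hold a few local limpets in both preservatives for twelve days and take them through to libraries. Try the extraction on last year's failures too, as you may rescue them.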